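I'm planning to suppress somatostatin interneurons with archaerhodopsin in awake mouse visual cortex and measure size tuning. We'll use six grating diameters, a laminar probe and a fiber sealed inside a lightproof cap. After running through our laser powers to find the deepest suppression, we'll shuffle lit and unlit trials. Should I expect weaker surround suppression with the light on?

Most people would ask about stray light reaching the eyes from the fiber, but your cap contains that.

I'm more concerned about searching for the strongest possible effect in tissue you still need afterward. An overwhelmed preparation goes on producing numbers, and they are easily read as physiology. Yeast given pheromone plus sorbitol often die, for unknown reasons, and their silent reporters make two compatible responses appear mutually exclusive.

Your readout depends on a network held steady by inhibition. In auditory cortex, heavy interneuron silencing can eliminate sensory responses and leave irreversible bursting. If your search did that, both sets of shuffled trials would be abnormal, and real weakening of surround suppression could be missed. For your area and opsin this is only a suspicion. Even auditory results vary between labs, and transgenic archaerhodopsin can take bright light with only moderate effects.

So judge the dose by firing. Record spontaneous activity and grating responses before using the laser. With the screen blank, work upward from dim, brief pulses and stop at the first clear rise, treating 25–100% as a provisional target. Repeat the unlit measurements after calibration and at the end. If rates, burstiness or responses have shifted persistently, treat a null as unresolved and repeat more gently in unexposed mice.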